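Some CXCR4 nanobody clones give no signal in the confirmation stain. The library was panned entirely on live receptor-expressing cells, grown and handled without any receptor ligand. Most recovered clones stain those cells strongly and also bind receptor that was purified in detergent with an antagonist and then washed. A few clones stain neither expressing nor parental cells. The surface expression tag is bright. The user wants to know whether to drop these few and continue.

Drop them after a routine check of the protein. Negative stains call for more caution when clones were selected against detergent-purified receptor. Those can require a ligand to bind cells, often the one washed out during purification, and should be rescreened with it and several others.

Here, selection took place on intact, ligand-free cells, which is the same condition used for staining. The purified receptor served only in a later assay, so neither its antagonist nor its conformation in detergent could have shaped the pool. The negatives are probably carryover from panning, weak binders, or poor preparations.

Verify each negative clone's concentration, integrity, and detection tag. Repeat the stain once in ordinary buffer at 250 nM for an hour, alongside a working clone and parental cells. Gate on the expression tag and use about fivefold over background as the cutoff. Set aside clones that fail again, and take the positives into titration and functional assays. There is no reason to delay for a rescreen with the antagonist.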